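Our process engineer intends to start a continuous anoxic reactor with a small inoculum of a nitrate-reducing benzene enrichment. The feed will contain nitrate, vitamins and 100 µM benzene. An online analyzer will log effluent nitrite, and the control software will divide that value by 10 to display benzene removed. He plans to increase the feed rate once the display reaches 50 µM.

Measure benzene in the feed and effluent by gas chromatography before allowing any increase in flow. Account for benzene leaving in the off-gas or still building up in the vessel, so that neither is counted as degradation.

The proposed trigger corresponds to 0.5 mM nitrite. In bottles of one heavily diluted enrichment in vitamin-supplemented medium, roughly that much accumulates, and the cells multiply, before any benzene is used. It is not established that a continuous reactor behaves the same way, but if this one does, the display would show half the benzene removed while all of it passes through.

As a first check, run a few benzene-free bottles beside benzene-fed ones, using the reactor's inoculum and medium. Treat a similar nitrite rise as background. Don't program a fixed subtraction, because in the bottle cultures nitrite slows when degradation starts, and converting the remainder underestimates consumption severalfold.

Have the software display plain nitrite, record nitrate with each benzene sample, and raise the feed rate only when the benzene balance shows the required removal.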